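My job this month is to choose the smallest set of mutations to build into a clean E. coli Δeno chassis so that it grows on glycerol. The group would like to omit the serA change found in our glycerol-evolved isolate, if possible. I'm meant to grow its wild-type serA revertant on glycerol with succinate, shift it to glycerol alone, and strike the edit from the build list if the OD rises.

That rule could cost us an edit the chassis needs. Revertants raised with glycerol can grow through fresh serA mutations, probably enriched before the shift, which makes the original change look optional. I'll raise independent starters of the revertant and the evolved isolate on xylose plus succinate, then wash and transfer them. With this isolate, I expect five days or more without revertant growth on glycerol. Any revertant that grows gets its full serA gene sequenced. If the isolate grows while viable revertants stay flat, the edit stays on the build list.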